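Spin mouse brain homogenates at 16,000 g, and a strain with loose plaques can top the table for soluble amyloid aggregates. Spin at 100,000 g, and it comes last, probably because its plaque fragments now sediment. Preparation decides which part of a target gets counted, and it needn't treat all forms evenly. Take that thought to a cereal laboratory.

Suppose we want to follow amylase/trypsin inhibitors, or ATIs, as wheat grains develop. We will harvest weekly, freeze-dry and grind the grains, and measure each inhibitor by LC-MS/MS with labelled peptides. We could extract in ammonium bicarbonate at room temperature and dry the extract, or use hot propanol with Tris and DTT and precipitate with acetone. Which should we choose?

Here the workflow does the sorting that the centrifuge did, and the different inhibitors are our different aggregates. If one accumulates late and is poorly recovered, we will flatten the rise in total ATI and perhaps decide that accumulation has finished.

The mice cannot tell us which workflow wins. Many of you will vote for propanol, since it dissolves gluten and recovers almost all the protein. Yet in mature flour it can deliver less ATI. It falls short on 0.19, 0.53 and the amylase/subtilisin inhibitor, with no compensating gain in the CM types. They may dissolve less well, although precipitation and digestion remain suspects.

So begin with 50 mM bicarbonate at pH 7.8, giving 50 mg of powder two half-hour extractions of 0.5 mL each. Because laboratories disagree even about flour, and immature grain may differ, try both methods on replicate early and late harvests and compare each inhibitor before committing the series.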